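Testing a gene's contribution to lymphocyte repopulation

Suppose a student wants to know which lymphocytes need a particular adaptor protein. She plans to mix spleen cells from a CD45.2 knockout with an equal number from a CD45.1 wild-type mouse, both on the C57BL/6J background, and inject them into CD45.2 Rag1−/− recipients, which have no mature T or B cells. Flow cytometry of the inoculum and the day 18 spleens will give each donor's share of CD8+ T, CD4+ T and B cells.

Add a group of four or five recipients in which both donors are wild type. Ideally, its CD45.2 cells come from a littermate of the knockout. Keep the CD45.1 competitor, hosts, sex, dose and harvest day the same.

This group matters because normal C57BL/6J donors do not finish level in this transfer. By day 18, CD45.1 CD8+ T cells outnumber CD45.2 ones severalfold in the spleen, while CD4+ T and B cells stay even. Judged against the inoculum alone, a dispensable adaptor would look essential to CD8+ cells.

For each recipient and lineage, calculate:

L = log2[(CD45.2/CD45.1 at harvest)/(CD45.2/CD45.1 in the inoculum)]

Zero means no change, and −1 means a twofold CD45.2 deficit. If the wild-type group shifts, the first correction to try is subtracting its mean L from the knockout group's, which assumes that background and gene effects multiply. The bias ranges from about twofold to tenfold, so measure it in each experiment.

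Pursue a CD8+ role for the adaptor only if the knockout group departs from this baseline.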